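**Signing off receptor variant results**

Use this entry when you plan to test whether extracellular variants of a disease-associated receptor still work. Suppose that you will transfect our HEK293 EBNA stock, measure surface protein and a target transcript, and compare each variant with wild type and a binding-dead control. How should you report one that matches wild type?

The customary answer is "normal", but variants that pass in production cells can fail reporter assays elsewhere, even when binding-dead controls behave properly.

1. Retest in EBNA and a disease-relevant line with identical readout, timing and serum, so that host and assay effects can be separated.
2. Use three DNA doses, since high expression might conceal weak activity.
3. Adopt any conditions that expose the defect in EBNA. If only EBNA passes the variant throughout, follow the relevant line.
4. Sign off "no defect detected under these conditions" only when both lines pass it and defective controls fail.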